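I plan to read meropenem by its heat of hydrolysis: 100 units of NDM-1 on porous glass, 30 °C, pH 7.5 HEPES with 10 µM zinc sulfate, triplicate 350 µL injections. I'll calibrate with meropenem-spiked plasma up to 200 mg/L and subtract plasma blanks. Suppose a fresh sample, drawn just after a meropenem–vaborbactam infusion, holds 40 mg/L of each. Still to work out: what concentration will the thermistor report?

The main thing your sample contains that your calibrators lack is vaborbactam, so the question is whether it suppresses the heat or adds some of its own. At 40 mg/L each, you have about 104 µM meropenem and 135 µM vaborbactam.

Vaborbactam is a cyclic boronate that inhibits serine β-lactamases such as KPC. NDM-1 is a zinc enzyme, against which it has little useful activity. Some weak inhibition is possible at this concentration, but your column has plenty of reserve. Each injection delivers about 36 nmol of meropenem, while 100 units nominally turns over 100 µmol per minute. Even allowing for large immobilisation losses and a different substrate in the unit definition, conversion should be essentially complete. Inhibition would have to remove most of the activity before the peak shrank, and the zinc in your buffer helps to maintain that activity.

Extra heat is also unlikely to matter. Vaborbactam has no β-lactam ring for NDM-1 to hydrolyse, and any weak, reversible binding would contribute very little compared with hydrolysis of the whole meropenem dose. Your plasma standards and blanks account for the bulk matrix heat, and buffer protonation contributes equally per mole of meropenem in standards and sample.

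You should read about 40 mg/L, within the normal precision of the assay. That is comfortably inside your calibration range, and no correction for vaborbactam is needed.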